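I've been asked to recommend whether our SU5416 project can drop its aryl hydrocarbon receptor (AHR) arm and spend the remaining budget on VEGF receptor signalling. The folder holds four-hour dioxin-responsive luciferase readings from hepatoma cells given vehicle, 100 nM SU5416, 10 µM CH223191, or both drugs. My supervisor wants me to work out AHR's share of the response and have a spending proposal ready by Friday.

Normally I'd call the blocked portion AHR's share, but that could cancel the arm wrongly. SU5416 needs AHR yet largely escapes this ligand-selective antagonist, so I expect the combination near SU5416 alone, even at hundredfold excess. The evidence is narrow and other labs' results are mixed, so I'll check by titrating each drug against the other, with 1 nM TCDD as my blockade control. Then I'll compare AHR-deficient and receptor-restored cells. If the signal disappears and returns with the receptor, I'll recommend keeping the arm, however little CH223191 removes.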